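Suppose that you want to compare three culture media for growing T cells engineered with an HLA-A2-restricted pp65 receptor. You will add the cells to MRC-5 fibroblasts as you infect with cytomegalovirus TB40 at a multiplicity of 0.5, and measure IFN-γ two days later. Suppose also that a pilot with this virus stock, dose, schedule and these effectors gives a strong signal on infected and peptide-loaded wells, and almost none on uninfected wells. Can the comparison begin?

It can. You would have reason to hesitate if your only evidence came from strain AD169, because HLA-A*02:01-restricted pp65 T cells that recognize AD169 can release just background IFN-γ when they first meet fibroblasts 48 hours into a TB40-BAC4 infection. Results vary between laboratories, so you check your own system. But look at what your pilot covers: the same stock, dose, timing and effectors, with both controls behaving. That is the check, and engineered cells in continuous co-culture do respond to TB40. Compare your media as planned.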